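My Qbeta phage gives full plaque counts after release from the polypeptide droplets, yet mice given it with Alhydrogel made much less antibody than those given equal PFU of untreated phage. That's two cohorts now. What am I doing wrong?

Most likely you're injecting leftover polymer with the phage. Virus released from polypeptide droplets can be fully infectious yet raise less antibody on alum. Plaque assays dilute the polymer enormously, but at injection strength the polyanion may compete for Alhydrogel and the polycation may mask capsid epitopes. Neither mechanism is proven, and the release salt could contribute. Equal PFU also needn't mean equal antigen.

I'd check these in order:

1. Test adsorption by making both inocula as usual, pelleting the alum and titring the supernatants. Include untreated phage spiked with matching polymers and salt, plus alum-free blanks, since undissolved droplets also pellet. More free phage in the released and spiked samples implicates carryover. Remove polymers by size exclusion in enough salt to leave no droplets by microscopy, then exchange into Tris-buffered saline, since phosphate also competes.
2. Compare coat protein per dose on a reducing gel or Western. Most Qbeta particles don't form plaques but still immunise, so this matters especially if the groups used different preparations. If they differ, dose by capsid mass.
3. Look for coating or clumping by native agarose gel or DLS at injection salt. Weaker anti-Qbeta binding in solution suggests masking. The same high-salt cleanup should help.
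4. Measure endotoxin, because processing may remove lysate LPS that boosts your control. If so, clean both preparations to the same level.

Hold off on a third cohort until these match, then compare untreated, polymer-spiked and cleaned released phage at equal capsid mass in the same buffer. If adsorption stays unequal, compare them without Alhydrogel, as Qbeta is strongly immunogenic alone.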